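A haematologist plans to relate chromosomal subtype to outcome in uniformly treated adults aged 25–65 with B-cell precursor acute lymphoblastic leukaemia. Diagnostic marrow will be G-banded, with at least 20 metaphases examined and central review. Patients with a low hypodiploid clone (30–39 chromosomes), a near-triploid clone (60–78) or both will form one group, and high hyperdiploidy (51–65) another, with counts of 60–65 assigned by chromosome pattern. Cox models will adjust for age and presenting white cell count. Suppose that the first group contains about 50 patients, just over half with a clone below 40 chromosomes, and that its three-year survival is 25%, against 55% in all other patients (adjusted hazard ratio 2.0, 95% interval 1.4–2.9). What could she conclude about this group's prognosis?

She could conclude that low hypodiploidy/near-triploidy marks a poor prognosis in these adults. Three-year survival is 30 percentage points lower than in other patients, and the hazard of death is about doubled after allowing for age and white cell count. The interval supports an increase of roughly 40% to nearly threefold.

Pooling raises the question of whether patients with only a near-triploid clone reached that count by gaining chromosomes, and so have a different disease. In adult B-cell precursor leukaemia, however, near-triploidy usually arises by doubling of a low hypodiploid clone, which may itself be missed in the metaphases examined. Doubling leaves a recognisable pattern, mainly of two or four copies of each chromosome, and the counts most easily confused with high hyperdiploidy are being assigned by pattern, with central review. Any remaining errors should involve only a few of the 50 patients. Because high hyperdiploidy has a better outlook, including those few would slightly understate the risk. The combined group can reasonably be treated as one high-risk subtype.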